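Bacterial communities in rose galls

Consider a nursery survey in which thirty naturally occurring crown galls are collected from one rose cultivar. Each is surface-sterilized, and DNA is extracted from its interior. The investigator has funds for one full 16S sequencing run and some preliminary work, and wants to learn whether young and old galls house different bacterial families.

Nearly all the DNA in a gall belongs to the plant, whose chloroplasts and mitochondria carry rRNA genes resembling those of bacteria. Ordinary 16S libraries therefore contain few bacterial reads.

First, amplify several extracts with the chloroplast-discriminating V5–V7 pair 799F/1193R, gel-purify the shorter, bacterial-sized band, and sequence it. The approach performs inconsistently across laboratories and tissues. It can all but eliminate the host, yet galls may still yield more than 90% host reads, so rose needs its own test.

Second, if host reads remain high, make a blocking oligo for each organelle detected. Each needs a perfect match to the rose gene, a poor match to bacteria, a melting temperature above the primers', and a 3′ C3 spacer. Include them in the first PCR, using 25 ng of DNA and 0.2 µM of each primer in 25 µL, and optimize from a five- to tenfold blocker excess. Continue to size-select. Mitochondrial blocking alone suits some tissues, but in galls, blocking both organelles can lift the bacterial share about twentyfold. Even then, expect a host majority.

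Finally, sequence about three extracts with and without blockers, alongside a blank. Evidence on bias is limited, so compare composition at equal depth before adopting one protocol throughout.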